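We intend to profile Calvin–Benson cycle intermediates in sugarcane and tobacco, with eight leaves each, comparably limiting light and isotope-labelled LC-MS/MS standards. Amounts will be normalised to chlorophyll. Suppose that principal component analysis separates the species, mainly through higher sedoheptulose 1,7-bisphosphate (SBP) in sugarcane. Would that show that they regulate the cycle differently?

Your argument needs a signal to come from just one source. When a detector responds to a second source as well, the first is overestimated, even with clean controls. Immunologists face this with engineered T cells: a response attributed to infected cells can also be provoked by free virus, while uninfected controls stay reassuringly negative.

Your intended source is SBP in the cycle. In cassava and maize there appears to be another, because much of the measured SBP stays unlabelled in ¹³CO₂ while its product, sedoheptulose 7-phosphate, labels well. It may be an inactive pool, or a compound matching in retention, mass and fragmentation. Sugarcane is related to maize, so I would suspect it without assuming it. Its photosynthetic SBP would then read high, and the species could separate for reasons unrelated to regulation.

Neither standards nor normalisation would fix that. You need to show that the result survives without SBP, or measure the portion that labels. First rerun the analysis with SBP removed. If the species still separate, build your interpretation on the remaining metabolites. If they merge, run a one-hour ¹³CO₂ time course in both, multiply SBP by its labelled fraction at the plateau, and repeat the analysis with that estimate.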